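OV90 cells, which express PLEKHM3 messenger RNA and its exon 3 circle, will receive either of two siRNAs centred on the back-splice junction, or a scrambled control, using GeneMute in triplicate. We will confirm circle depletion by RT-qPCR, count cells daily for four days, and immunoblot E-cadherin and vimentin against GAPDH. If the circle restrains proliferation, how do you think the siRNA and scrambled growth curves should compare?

Let's draw the two RNAs. Both contain exon 3, but only the circle joins that exon's end to its start. An siRNA centred there pairs fully with the circle, while the messenger RNA offers only about half the match at either exon boundary. Efficient cleavage needs pairing across the middle of the guide, so we expect the linear transcript to be largely spared. The exception would be a neighbouring exon that happens to continue the match for several bases. We can check that from the sequence and add a linear-specific assay to our RT-qPCR.

Next we ask whether off-target effects could set the growth rate. Two junction siRNAs necessarily overlap, and a scrambled control doesn't share their seeds. Still, shifting the guide by a few bases changes its seed, and off-target toxicity more often slows growth. It would have to be substantial in both to hide the effect, or accelerate both to imitate it, so agreement between them would be reasonably persuasive.

Then there is timing. Circles are stable, but Argonaute cleavage opens them to rapid decay, so we needn't wait for natural turnover. Depletion should develop over one to two days and ordinarily last through most of a four-day experiment. OV90 cells grow fairly slowly, which limits the separation. As a rough illustration, shortening the doubling time from 48 to 36 hours over three effective days gives about 1.4 times as many cells.

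If the circle restrains proliferation, we should therefore see both siRNA curves rise above the scrambled curve. They should be close on day one, begin separating around day two, and differ most on days three and four, provided the wells remain subconfluent. The siRNA giving deeper depletion will probably give the larger increase. Lower E-cadherin and higher vimentin would suggest an accompanying mesenchymal shift, but the growth prediction doesn't depend on that.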